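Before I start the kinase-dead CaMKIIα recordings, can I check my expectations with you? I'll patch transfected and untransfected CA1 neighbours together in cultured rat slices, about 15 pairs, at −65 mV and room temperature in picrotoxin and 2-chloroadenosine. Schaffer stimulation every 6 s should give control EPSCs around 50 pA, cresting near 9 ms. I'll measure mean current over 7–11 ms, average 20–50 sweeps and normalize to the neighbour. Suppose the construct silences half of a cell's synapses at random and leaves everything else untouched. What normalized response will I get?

Let's start with what adds up to make the EPSC. The mean current is the number of stimulated, working synapses multiplied by their release probability and their average current per release. If we silence half at random, the survivors have the same average strength, location and timing as the original set. We get the same waveform at half the height.

Could the fixed window distort that ratio? Averaging over 7–11 ms gives a little less than the peak, but it takes the same fraction from both cells. If that fraction is roughly 90%, we compare 22.5 pA with 45 pA and still get one half. We would need a change in latency or kinetics to bias it, and our premise supplies neither. A fixed window also avoids the upward bias that peak picking gives small, noisy responses.

Next we can ask whether the currents add linearly. With an assumed series resistance of 10–20 MΩ, 50 pA produces an error of only 0.5–1 mV against a driving force near 65 mV. Dendritic voltage escape adds somewhat more, but at this response size it should nudge the ratio upward only slightly. Picrotoxin removes fast inhibition, and 2-chloroadenosine limits recurrent activity while lowering release onto both cells alike.

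Finally, neighbours don't receive identical input. If we average individual ratios, a control that happens to have a small response can pull the result upward. Dividing the mean transfected response by the mean neighbour response largely avoids that arithmetic effect.

So we should expect a normalized response of about 0.5, with transfected cells peaking near 25 pA against 50 pA in their neighbours. Individual pairs will scatter considerably, but the planned measurement should report the halving faithfully.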